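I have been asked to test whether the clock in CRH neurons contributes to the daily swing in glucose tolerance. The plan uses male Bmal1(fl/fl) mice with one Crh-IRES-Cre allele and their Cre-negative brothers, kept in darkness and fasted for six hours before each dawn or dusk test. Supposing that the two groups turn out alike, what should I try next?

People will ask whether recent meals obscured a difference, but the fast is identical at both times.

What bothers me is that the word "knockout" would rest on a tail genotype. Whenever a manipulation is taken to cover a whole population, the members it skips can carry on the work, making the population look unimportant. Cortical tracing suffers from such gaps: small injections miss the earliest-born neurons, which are then wrongly excluded from the class projecting below the forebrain. My skipped members would be CRH neurons with working clocks, and I might abandon a correct hypothesis because of them.

With this particular driver, one copy can leave BMAL1 in paraventricular CRH neurons, and even corticosterone stays rhythmic. Incomplete recombination is the likely reason. Not every lab finds this, and I cannot predict the glucose result, so my next experiment would be histology. I would intercross the carriers, distinguish Crh(Cre/Cre) from Crh(Cre/+) pups by genotyping both alleles, and co-stain CRH and BMAL1 a day after intraventricular colchicine. Two-copy mice should lack BMAL1 in CRH neurons while keeping it in neighbouring cells. If they do, I would repeat the glucose tests in them, adding Crh(Cre/Cre); Bmal1(+/+) males to separate the deletion's effects from the knock-in's.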